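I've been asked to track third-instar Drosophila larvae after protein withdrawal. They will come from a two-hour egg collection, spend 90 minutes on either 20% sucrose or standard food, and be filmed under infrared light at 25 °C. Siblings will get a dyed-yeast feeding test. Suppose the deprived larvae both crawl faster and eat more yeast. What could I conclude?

Age differences would be the usual objection, but the narrow egg collection covers that. I'm less comfortable that we remove a nutrient by moving the animals into a quite different medium. A substitute has effects of its own, so two responses can appear together while answering to separate needs.

Our substitute is 0.58 M sugar, which probably draws water out of larvae. After 90 minutes on it they drink about twice as much as fed ones, and 15 minutes on plain water returns their crawling to about normal with no protein supplied. I could easily credit protein hunger with speed that probably comes from thirst.

So extra yeast eaten would support protein appetite, but wouldn't explain the crawling. Each readout needs its own rescue test. I'll give some sucrose larvae 15 minutes on water and compare their speed and yeast intake with fed larvae and larvae left on sucrose. I'll measure drinking too, and keep rinses brief and equal. Whatever recovers I'll put down to water balance, and whatever remains I'll report as possibly nutritional.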